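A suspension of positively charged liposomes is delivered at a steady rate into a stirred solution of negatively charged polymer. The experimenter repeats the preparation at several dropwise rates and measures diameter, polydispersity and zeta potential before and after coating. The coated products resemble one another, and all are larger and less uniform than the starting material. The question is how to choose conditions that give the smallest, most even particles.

Delivering volume V at rate Q takes time t = V/Q. Suppose a vesicle needs time τ to mix in and adsorb enough polymer to become negative.

When t greatly exceeds τ, almost every incoming positive vesicle encounters negative predecessors and can adhere, even with polymer in excess. Shortening t severalfold leaves this unchanged, so slow rates can agree while all producing aggregates.

As t approaches τ, vesicles change sign together and repel. An informative comparison must therefore reach very short times. For 1 mL, run replicates at 10 µL/s (100 seconds), at 250 µL/s (4 seconds) and as a bolus, always into vigorously stirred excess polymer. Select the lowest reproducible size and polydispersity relative to baseline. Zeta potential cannot decide, because aggregates become negative too. Rate is ruled out only if the bolus also gains nothing.

Repulsion further requires enough polymer, yet extra polymer can increase size. Persistent aggregation thus calls for testing concentrations on both sides of the current one.

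This model is inferred and τ is unknown, so measure the improvement for each formulation and scale.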